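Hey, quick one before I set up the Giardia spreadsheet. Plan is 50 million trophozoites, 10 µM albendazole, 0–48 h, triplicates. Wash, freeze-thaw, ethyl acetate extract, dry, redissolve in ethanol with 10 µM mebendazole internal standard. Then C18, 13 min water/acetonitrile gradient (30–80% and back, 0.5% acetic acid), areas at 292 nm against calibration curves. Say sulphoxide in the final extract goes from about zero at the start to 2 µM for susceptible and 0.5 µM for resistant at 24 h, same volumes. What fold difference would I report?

I'll first check whether the amounts make sense. Fifty million trophozoites at a few hundred femtolitres each come to roughly 10–20 µL of cells. If I assume a 200 µL final extract, 2 and 0.5 µM correspond to 0.4 and 0.1 nmol of sulphoxide. Even 10 mL of medium supplies 100 nmol of albendazole, so the recovered metabolite is under one percent of the dose and gives me no reason to expect the drug to run out.

Next I wonder whether the lower peak is measurable. A 20 µL injection at 0.5 µM contains 10 pmol, about 3 ng. I'd expect a small but workable UV peak, eluting well before the parent drug and mebendazole, and the calibration just needs to extend below that concentration.

I also notice that mebendazole goes in after extraction, so it corrects for injection differences but not recovery. Ethyl acetate may leave some of the fairly polar sulphoxide behind, but these amounts are far too small to saturate the solvent, and two similar lysates should lose the same fraction. Recovery would need to differ fourfold between the lines to erase the result, which I find implausible with identical handling.

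With starting values near zero and equal volumes, I'd report 2 divided by 0.5: fourfold more cell-associated sulphoxide recovered from the susceptible line at 24 hours, or 75% less from the resistant line, per 50 million starting trophozoites.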